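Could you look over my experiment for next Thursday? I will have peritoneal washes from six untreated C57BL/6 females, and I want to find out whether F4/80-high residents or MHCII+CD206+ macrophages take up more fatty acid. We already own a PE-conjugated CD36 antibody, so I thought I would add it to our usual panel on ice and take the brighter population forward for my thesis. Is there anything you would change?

Yes, replace the CD36 readout with a fluorescent fatty acid. In untreated mice, the residents have more surface CD36, but the MHCII+CD206+ cells take up more BODIPY C16 ex vivo. Your plan would send you off with the wrong population. In another tissue I would suggest comparing the stain with an uptake assay first, but here you can go straight to the assay.

On Thursday, wash one million cells from each mouse in pre-warmed RPMI. Give them 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA and 5 µM BODIPY C16. Carry a second aliquot through the same steps without the dye. Wash both twice in cold PBS with 2% FBS and 2 mM BSA, stain for viability, F4/80, MHCII and CD206, and run them immediately.

For each population, subtract its own dye-free median from its BODIPY median. Analyse the values as six pairs, one pair per mouse, and take forward the population with the higher measured uptake.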